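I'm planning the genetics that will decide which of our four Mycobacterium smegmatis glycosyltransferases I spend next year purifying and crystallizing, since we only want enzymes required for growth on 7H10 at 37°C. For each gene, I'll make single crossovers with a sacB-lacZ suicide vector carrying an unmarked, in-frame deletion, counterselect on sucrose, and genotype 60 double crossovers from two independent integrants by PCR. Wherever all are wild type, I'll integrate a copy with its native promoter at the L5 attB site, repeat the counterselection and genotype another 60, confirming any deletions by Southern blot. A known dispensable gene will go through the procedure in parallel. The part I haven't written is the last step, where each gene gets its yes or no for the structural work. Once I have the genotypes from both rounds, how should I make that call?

Sixty wild-type resolutions mean little alone, because unequal recombination in the two flanks can strongly favor restoring the original allele. Your second round deals with that. The flanks are the same, so if deletions appear readily once another copy is present, the construct works and their earlier absence reflects a cost of losing the gene. Rescue by that gene alone also argues against polarity, while lacZ lets you exclude sacB mutants that never lost the vector.

But think about what a deletion mutant has to do before you can genotype it. It arises among cells that still have the gene, competes with them during outgrowth, and then must form a colony on sucrose by the day you pick. A viable but slow mutant could be missed. More seriously, these are glycosyltransferases, and some may build the envelope. A mutant with a weakened wall could grow on ordinary 7H10 yet fail on concentrated sucrose, particularly while it still carries leftover SacB.

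The complementing copy would rescue that sensitivity too, giving exactly the pattern you would read as essential. Your dispensable control need not have any envelope defect, so it cannot exclude this, and neither can more colonies or a Southern blot. I expect most genes with that pattern really are required, but the alternative is plausible enough to matter before you spend a year on one.

So call a gene no if you recover a confirmed deletion without complementation and it grows on 7H10 at 37°C. If neither round gives deletions, or the second gives only one or two, call it unresolved. If deletions are absent in the first round and common in the second, from both integrants, take it through one last test without sucrose.

In the complemented deletion strain, exchange the L5 plasmid for an empty integrating vector with a different marker, alongside the same vector carrying the gene. Select on 7H10 at 37°C, incubate long enough for slow colonies, and check that survivors have really lost the gene. Viable colonies lacking it mean no. If the gene-bearing vector swaps in readily while the empty one yields only rare colonies that retain the gene, you can say yes with good confidence and begin purifying.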